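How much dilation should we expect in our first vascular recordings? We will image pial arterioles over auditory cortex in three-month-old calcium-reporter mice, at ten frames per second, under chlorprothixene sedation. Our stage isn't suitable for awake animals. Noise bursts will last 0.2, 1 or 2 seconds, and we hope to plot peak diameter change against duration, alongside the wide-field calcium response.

Any forecast has to allow for the fact that your animals are medicated. A sensory response passes through several stages, and if a drug restrains the final one, the earlier stages can look healthy while extra input achieves very little.

So be prepared for convincing calcium signals and a diameter plot lying near zero at all three durations. Chlorprothixene can have that effect, perhaps because it blocks alpha-1 receptors on vascular smooth muscle, and even 2 seconds of sound doesn't overcome it. You might then conclude that these vessels are indifferent to duration. I can't promise that outcome, since results conflict between labs. In a pilot, unusually quiet resting vessels with intact calcium responses would point towards it.

For a usable curve, omit chlorprothixene and maintain about 1% isoflurane after a brief induction. Expect dilation that is later, and possibly larger and more widespread, than in awake mice. Going above about 1.5% reportedly reduces it. Begin with the 2-second burst at 80 dB once diameter is steady, and verify that the response rises clearly above silent trials. Then add the shorter bursts, spacing them so that the vessel returns fully to baseline.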